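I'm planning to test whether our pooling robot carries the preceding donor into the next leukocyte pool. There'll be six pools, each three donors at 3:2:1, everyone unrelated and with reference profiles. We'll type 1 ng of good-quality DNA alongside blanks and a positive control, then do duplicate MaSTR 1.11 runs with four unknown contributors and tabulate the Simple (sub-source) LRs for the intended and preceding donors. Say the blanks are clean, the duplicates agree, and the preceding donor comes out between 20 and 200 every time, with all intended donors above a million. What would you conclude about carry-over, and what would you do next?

An LR of 20 to 200 suggests carry-over only if people who could not have carried over score lower under the same analysis. With 1 ng of good DNA, even the smallest intended share is about 170 pg, and LRs above a million make poor typing an unlikely explanation. Kinship is excluded by design. Clean blanks argue against general reagent contamination, while agreeing duplicates show that the calculation is repeatable, which it would also be if it were biased.

The four contributors in the model are not equally constrained, however. Three have substantial peaks behind them. In a clean pool the fourth has none, so the software must give it almost no DNA, use it to absorb stutter and imbalance, or split a real donor's share. An absent person whose alleles suit that component could receive modest support. How much depends on the person's genotype and the particular pool, so an LR of 1 cannot be assumed to mark the top of the background. Six positive results look persuasive, but all six share the same potentially spare contributor.

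The reference profiles you already hold can separate these explanations without more bench work. Test each pool against every study donor who was neither in it nor handled before it, keeping four unknowns and identical settings and allele frequencies. Add simulated unrelated profiles from the donors' population to reach a few hundred comparisons per pool, and see where the preceding donor ranks.

I would treat carry-over as unresolved and run that comparison before touching the robot. If absent people commonly reach 20 to 200, report no evidence of carry-over at this assay's sensitivity and leave the wash cycle alone. If the preceding donor consistently exceeds nearly all of them, conclude that low-level carry-over is likely, strengthen the wash and repeat the pools.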